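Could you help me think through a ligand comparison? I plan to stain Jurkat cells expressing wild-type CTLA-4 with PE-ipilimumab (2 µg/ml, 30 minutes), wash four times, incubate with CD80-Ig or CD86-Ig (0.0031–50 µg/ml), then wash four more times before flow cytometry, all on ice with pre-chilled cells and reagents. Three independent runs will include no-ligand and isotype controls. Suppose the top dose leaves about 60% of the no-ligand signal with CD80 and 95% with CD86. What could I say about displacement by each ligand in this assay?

The comparison rests on the no-ligand sample experiencing everything that the ligand samples do, apart from ligand. With matched incubation times and washes, spontaneous antibody loss is largely accounted for, and any further fall in PE signal reflects ligand-dependent loss. This can include ligand occupying sites as antibody arms release and preventing rebinding, so it need not mean active eviction.

One error that would not simply cancel is internalisation. Wild-type CTLA-4 is rapidly endocytosed in warm cells, and antibody carried inside would remain fluorescent but inaccessible, compressing both responses towards 100%. However, cells and reagents are pre-chilled and every step is on ice, where endocytosis is essentially arrested. The existing intracellular CTLA-4 pool is not stained in intact cells. To conceal complete displacement by CD86, about 95% of the label would have to be inside, which is implausible at this temperature and incompatible with CD80 removing 40% from the same starting population.

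Another possible difference is the free ligand concentration, since Jurkat cells express CD28, which also binds both ligands. At 50 µg/ml, however, an Ig fusion is present at roughly several hundred nanomolar, far above the receptor concentration at ordinary staining densities. Depletion cannot plausibly explain the top-dose difference. The weaker binding of CD86 to CTLA-4 is part of the property being compared.

The straightforward reading therefore stands. Using background-subtracted signals, CD80-Ig displaces about 40% of prebound ipilimumab at 50 µg/ml, whereas CD86-Ig produces little or no displacement, with its 5% fall meaningful only if it exceeds the variation between runs. CD80-Ig is the more effective displacer under these cold conditions and over this incubation time. The result does not establish that 40% is a maximum unless the curve plateaus, nor does it give affinities or the extent of displacement at 37°C.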